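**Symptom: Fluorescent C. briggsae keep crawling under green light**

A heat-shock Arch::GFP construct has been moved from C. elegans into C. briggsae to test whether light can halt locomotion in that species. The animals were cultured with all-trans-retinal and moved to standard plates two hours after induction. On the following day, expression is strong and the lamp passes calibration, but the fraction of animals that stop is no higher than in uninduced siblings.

**Likely cause:** Retinal feeding ended before Arch accumulated. In C. elegans, free retinal appears to fall short about 6 hours after withdrawal, and induced Arch takes about 12 hours to act fully. Earlier feeding therefore does not yield even partial paralysis. Fluorescence shows that protein is present, but says nothing about its cofactor.

**Test:** Move the unresponsive animals onto bacteria containing 500 µM all-trans-retinal, leave them in the dark for at least 3 hours and illuminate them again. Restored stopping points to missing cofactor. Do this before rebuilding the construct or concluding that the species is resistant.

**Fix:** Keep retinal in the food throughout recovery from heat shock. If standard plates are required, transfer at 24 hours. Once loaded, Arch in C. elegans remains usable for at least a further day.

**Caution:** These times are approximate even in C. elegans and may differ in C. briggsae. Run continuously fed and never-fed groups beside your schedule, and accept it only if it matches continuous feeding. Continued crawling does not exclude weak silencing.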